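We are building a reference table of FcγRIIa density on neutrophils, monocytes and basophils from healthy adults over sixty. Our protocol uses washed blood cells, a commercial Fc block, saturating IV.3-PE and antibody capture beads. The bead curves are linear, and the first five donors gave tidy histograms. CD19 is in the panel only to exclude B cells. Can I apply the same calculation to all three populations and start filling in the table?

The standard calculation treats all bound IV.3 as FcγRIIa, but at saturation this clone also binds FcγRIIb. Your monocytes and neutrophils should be little affected because IIa dominates there. Basophils have roughly ten times more IIb than IIa, so binding just a tenth of it would about double their entry. Fc block and background subtraction will not fix this, and using less IV.3 undercounts IIa.

Make an FcγRIIb block part of every measurement tube. Keep cells on ice with azide, add your Fc block, and then add unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes. This aglycosylated variant binds poorly through its Fc. Without washing, add IV.3 and the gating antibodies for about 20 minutes, then wash cold. Convert using that day's beads, subtract converted fluorescence-minus-one background, and report antibody-binding sites.

Not every lab sees the same cross-reactivity, so use your CD19 gate to check. With 2B6, B cells should approach background while monocytes hold steady. Raise the dose if B cells remain positive. Also confirm that your Fc block does not reduce specific staining.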